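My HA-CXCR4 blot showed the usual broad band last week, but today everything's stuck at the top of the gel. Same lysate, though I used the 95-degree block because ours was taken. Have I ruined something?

You have most likely aggregated the receptor by heating it. GPCRs such as CXCR4 often clump at 95 °C, even in SDS, and then barely enter the gel. That aliquot is unlikely to recover, but any lysate you didn't boil should be fine.

1. Thaw an unheated aliquot on ice and add sample buffer to give about 2% SDS and 50 mM fresh DTT.
2. Use last week's temperature, or incubate for 20 to 30 minutes at 37 °C. Half an hour at room temperature also works if your block is taken again.
3. Spin at full speed for five minutes at room temperature and load the supernatant.
4. Run some boiled sample alongside it. If the broad band returns only in the gently treated lane, you have your explanation.

If both lanes stick at the top, the lysate has probably aggregated during storage or repeated thawing. Make a fresh batch with protease inhibitors, clear it by centrifugation and store single-use aliquots at minus 80 °C.

If you boiled the whole lot, you can try adding urea to about 6 M and leaving it for 30 minutes at room temperature, but I would plate more cells now. The boiled material is still usable for blotting soluble proteins.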